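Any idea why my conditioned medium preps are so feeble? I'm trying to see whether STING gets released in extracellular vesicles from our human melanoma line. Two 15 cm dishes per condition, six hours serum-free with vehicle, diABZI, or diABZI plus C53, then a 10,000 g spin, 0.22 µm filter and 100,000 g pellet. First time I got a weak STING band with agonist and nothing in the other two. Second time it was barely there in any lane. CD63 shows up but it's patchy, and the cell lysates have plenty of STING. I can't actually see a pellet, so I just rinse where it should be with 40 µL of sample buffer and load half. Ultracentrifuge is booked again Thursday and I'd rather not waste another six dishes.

My bet is too few vesicles, compounded by variable pellet recovery. Invisible pellets are normal.

1. Put Thursday's six dishes into vehicle and diABZI only. Collect for 16 to 24 hours in EV-depleted medium, checking viability beforehand because dying cells release STING too.
2. Clear at 300, 2,000 and 10,000 g, skip the filter, then spin at 100,000 g for 90 minutes. Mark the pellet position, drain, soak in 25 µL sample buffer for 15 minutes and load everything.
3. Blot syntenin or ALIX for recovery and calnexin for contamination. CD63 smears and usually needs nonreducing conditions.

Run the 10,000 g pellet too, in case STING is in larger vesicles. If markers remain weak, concentrate more medium by 100 kDa ultrafiltration. When you restore C53, add it once STING reaches the Golgi, roughly an hour after diABZI, since adding both together can trap STING earlier and might reduce release. This may vary between lines, so check localisation in yours.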